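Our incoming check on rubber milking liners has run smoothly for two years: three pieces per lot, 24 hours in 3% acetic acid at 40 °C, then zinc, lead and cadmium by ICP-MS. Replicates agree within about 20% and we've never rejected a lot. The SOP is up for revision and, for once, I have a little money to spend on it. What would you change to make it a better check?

I'd add 50% ethanol, the usual milk simulant, to the metals test, then spend the rest on organic migrants. Agreement within 20% is reasonable for rubber, but two years of acid passes don't clear the liners for milk, because some rubbers release far more lead or nickel into ethanol. Milk fat can also extract antioxidants, plasticisers and accelerator residues that acetic acid largely leaves behind.

In order of priority, I'd make these changes:

- Soak three more pieces per lot in 50% ethanol, with their own blanks, evaporating the ethanol before ICP-MS. Add nickel and judge each element by its higher result, keeping the acid because it usually releases more zinc. How closely ethanol mimics milk for rubber is uncertain, so confirm failures in milk.
- Send each liner compound out for GC-MS and LC-MS migration screening, annually and after any formulation change. Ask for 50% ethanol, with three successive contacts at 40 °C, reporting the first and third.
- Request nitrosamines and nitrosatable substances separately, as general screens aren't sensitive enough. Add primary aromatic amines, and PAHs for black rubber. BfR Recommendation XXI is a useful starting point for conditions and limits.
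- Chart your existing zinc results by supplier, investigating lots beyond three standard deviations in either direction. A shift can reveal a changed recipe or cure well below the rejection limit.
- Show that the check can fail. If you don't already, include a full procedural blank, a spike at the rejection limit and a piece from a retained lot, and write down when to retest or reject.
- Fill and plug whole liners if you currently immerse cut pieces, since milk only touches the bore. Take them from three different cartons, and run both methods for a few lots to link the baselines.

If money is left, test liners after repeated cycles of the hot alkaline and acid washes used on farms, because ageing can change what comes out. If undeclared recipe changes are the bigger worry, an FTIR fingerprint of a dried solvent extract from each lot is the better buy.

Before ordering anything, ask the supplier for the ingredient list and a change notification agreement. Knowing the accelerators and antioxidants makes the outside analysis cheaper and better targeted.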